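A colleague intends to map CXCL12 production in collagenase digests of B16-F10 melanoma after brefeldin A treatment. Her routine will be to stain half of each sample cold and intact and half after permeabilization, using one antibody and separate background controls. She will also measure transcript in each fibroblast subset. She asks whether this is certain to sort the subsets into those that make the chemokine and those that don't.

Her design will expose what permeabilized staining alone hides: in these digests, the strong CXCL12 signal of CD34-low αSMA-low fibroblasts is mostly on the surface. It doesn't guarantee a clean division into makers and non-makers, because external protein could be either a cell's own or a neighbor's. That is why her transcript measurement matters, as ample message keeps even a surface-stained subset a candidate. She should go ahead unchanged, describe mainly external staining as surface-associated CXCL12, and credit those cells with production only where the RNA supports it.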